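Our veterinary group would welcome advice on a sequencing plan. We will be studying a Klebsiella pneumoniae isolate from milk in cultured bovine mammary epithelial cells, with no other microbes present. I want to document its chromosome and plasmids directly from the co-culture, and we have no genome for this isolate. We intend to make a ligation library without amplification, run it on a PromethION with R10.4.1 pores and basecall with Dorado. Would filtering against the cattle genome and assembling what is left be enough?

The useful detail is that your library is unamplified and your bacterium is a close relative of Escherichia coli. Its DNA will still carry 6-methyladenine (6mA) from the Dam methyltransferase, which cattle lack. A read can thus show its bacterial origin even though you have no genome for the isolate.

Merely failing to match the host shows much less. When Shigella flexneri is sequenced natively among cultured human cells, assembling all the unmatched reads converts human repeats into plasmids that don't exist and tangles the chromosome with the largest true plasmid. Restricting that pool to Dam-marked reads yields a chromosome and plasmids that agree with the known genome, though the chromosome can be left in a few pieces whose orientation is unclear.

This holds for R9.4.1 pores with Guppy, hg38 and Flye. The advantage has not been established for Klebsiella, bovine cells or your newer pores and software, so make it your first attempt and test it as you go.

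1. Basecall with a 6mA model appropriate to your flow cell, and keep the modification tags with the reads.
2. Set aside everything that aligns to cattle. Regard what remains as possibly bacterial. Don't estimate coverage from its size or thin it at random, which leaves its composition unchanged.
3. Locate Dam recognition sites within each remaining read, and select the read if any of them has a 6mA call. This is the decisive step. Use Dam rather than Dcm, whose calls separate unaligned reads poorly in the Shigella system. A steep drop in read count is not in itself a failure.
4. Run two assemblies, one of the whole non-host pool and one of the selection, with your customary quality filter and matching settings.
5. Screen both for bovine repeats, inspect their graphs and compare their bacterial content.

If the selected assembly has fewer bovine-repeat contigs and a less complicated graph, with the bacterial sequence all still there, make it the isolate's genome of record.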